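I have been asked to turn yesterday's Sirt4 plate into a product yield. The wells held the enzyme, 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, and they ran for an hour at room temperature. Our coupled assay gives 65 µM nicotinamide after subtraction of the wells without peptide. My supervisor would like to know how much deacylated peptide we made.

I shouldn't write down 65 µM. HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without removing the acyl group, and wells lacking peptide cannot reveal that. Only about 40% of the nicotinamide represents product, so my provisional answer is 0.4 × 65 ≈ 26 µM.

That factor rests on thin evidence. To get my own, I'll repeat the reaction, quantify deacylated peptide by LC-MS against standards, and divide by the blank-corrected nicotinamide released over the same hour. The acetyl version, run alongside, should give a ratio near 1.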